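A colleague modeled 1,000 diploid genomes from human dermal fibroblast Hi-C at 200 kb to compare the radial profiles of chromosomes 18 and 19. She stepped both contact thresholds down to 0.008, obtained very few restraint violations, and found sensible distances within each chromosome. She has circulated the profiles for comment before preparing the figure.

The run stopped too soon to trust these profiles. Interchromosomal contacts occurring in fewer than eight structures are abundant enough, taken together, to reposition whole chromosomes. Neither good internal distances nor low violations can expose their absence. She should continue lowering the interchromosomal threshold to about 0.002, reassigning contacts and reoptimizing coordinates to convergence at each step, and then redraw the profiles. That endpoint has limited backing from idealized modeling, so she should also verify both chromosomes' positions with independent FISH measurements.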